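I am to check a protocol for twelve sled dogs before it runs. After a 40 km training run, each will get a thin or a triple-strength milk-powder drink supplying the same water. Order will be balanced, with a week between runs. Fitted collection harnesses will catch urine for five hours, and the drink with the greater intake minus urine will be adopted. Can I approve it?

The obvious worry is carryover, but a week's gap with balanced order deals with that. What bothers me is that a lump sum is being labelled as one of its parts, which exaggerates that part whenever others are present. It reminds me of the histone powder weighed out as H3, although much of it can be other histones.

Our lump sum contains both body water and faecal water. If the strong drink leaves more sugar unabsorbed, it will look better than it is, and we might adopt something that gives the dogs diarrhoea.

In humans, concentrated milk drinks after hard exercise can be malabsorbed without known lactose intolerance, and stool losses can cancel or reverse the urine advantage. I can only suspect that in these dogs, so I need to measure it. I'll require every stool to be collected promptly, weighed and sampled for drying after both drinks. We'll subtract that water, allow for panting, and compare each dog with itself before choosing.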